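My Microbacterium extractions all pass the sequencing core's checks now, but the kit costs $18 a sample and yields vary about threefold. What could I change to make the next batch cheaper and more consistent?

I'd standardise the cells going in and the lysis first, then move to cheaper purification. Your DNA already passes, so threefold variation matters only if the lowest yields approach the core's minimum. Most of it probably comes from differences in biomass and in how well Microbacterium's tough wall opens.

- Harvest in late exponential phase and use equal amounts, starting with the equivalent of 2 ml at OD600 1 to 2. Older cells lyse less readily, and extra biomass can overload a column. Wash slimy pellets and resuspend them completely.
- For short reads, beat with 0.1 mm beads for two or three 45-second bursts, cooling between them. This is cheap and less strain-dependent than enzymes.
- For long reads, use fresh lysozyme at 20 mg/ml for an hour at 37 °C, followed by proteinase K and SDS at 55 °C. Some strains resist lysozyme, so try a longer digestion or mutanolysin on those.
- Replace the kit with a basic silica column kit, typically $2 to $5 a sample, keeping an RNase step. Elute with 50 µl of warm 10 mM Tris after a five-minute wait. Magnetic beads suit large batches better, while salting out and isopropanol precipitation is cheapest and preserves length, but takes more handling and gives less predictable purity.

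Before switching, take two high-yielding and two low-yielding isolates and run matched pellets in duplicate through both methods. Compare Qubit yield, absorbance ratios and size on a gel. If matching the pellets removes the spread, biomass was the cause. If the same isolates stay low and intact cells remain under the microscope, strengthen the lysis. Have the core check a couple of the new preps before you commit the batch.

Freeze a spare pellet of everything and keep the remaining kit for stubborn isolates. If you have only a dozen or so samples left, stay with the kit, since the trial would cost about as much as you'd save.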